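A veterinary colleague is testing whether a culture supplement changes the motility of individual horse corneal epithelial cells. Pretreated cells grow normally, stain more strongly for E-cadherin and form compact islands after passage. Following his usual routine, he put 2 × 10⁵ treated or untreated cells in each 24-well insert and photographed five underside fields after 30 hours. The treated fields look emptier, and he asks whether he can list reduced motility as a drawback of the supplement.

He cannot tell yet. The staining and compact islands suggest that treatment strengthens cell-cell adhesion. Packed together for many hours, even well-dissociated cells can reaggregate and keep each other above the pores. This can hide an increase in motility or make it look like a decrease. The essential change is to use fewer cells and stop sooner.

1. Estimate coverage as cell number × cell footprint ÷ membrane area. For cells 15 µm wide on 0.33 cm², his load covers the entire membrane, whereas 2 × 10⁴ covers about a tenth.
2. Seed treated and untreated cells at about 2 × 10⁴ per insert. Keep a set at 2 × 10⁵ to measure migration under crowding.
3. Pilot both groups, since untreated cells alone cannot expose the problem. Start with 4, 8 and 16 hours, staying under the doubling time.
4. Examine each upper surface before swabbing. Select the earliest time with countable migration at which both sparse groups are still mostly single cells.
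5. If few cells cross, count the full membrane and set up more inserts before raising the load or extending the incubation.
6. Divide treated by untreated counts for each density and time. Compare densities at equal times so that crowding is not confused with duration.
7. Check adhesion separately by shaking single cells in a nonadhesive dish at about 80 rpm for 15 minutes and counting clusters of more than ten cells.

Similar ratios would mean that crowding probably does not explain the difference. If the ratio shifts or crosses one, he should present both conditions without pooling and judge individual motility from the sparse inserts.

The evidence for reversal is narrow, and adhesion is its likely but unproven cause, so he needs this comparison in his own cells. If he later wants to study the epithelium moving as a sheet, sparse seeding will be unsuitable.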